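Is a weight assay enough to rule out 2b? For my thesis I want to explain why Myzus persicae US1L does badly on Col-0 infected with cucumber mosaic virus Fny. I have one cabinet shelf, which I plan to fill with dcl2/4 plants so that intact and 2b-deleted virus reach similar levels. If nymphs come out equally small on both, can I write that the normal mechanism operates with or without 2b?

That sentence would report two different responses as one. On dcl2/4, both viruses reduce growth, but only the deletion virus deters feeding. With intact virus there, aphids feed as much or more and fail to recover, which suggests toxicity. On infected Col-0, they ingest less and do recover.

Share your shelf among six simultaneous treatments: mock, intact and deletion in each genotype. Verify the titers.

Weigh at least 24 one-day-old nymphs per treatment before and after five days, calculating (ln final weight − ln initial weight)/5. Then put them all on healthy Col-0 and compare their growth with that of transferred mock controls from the same genotype.

Recovery alone won't prove deterrence, so also take 12-hour electrical penetration graphs from about 15 adults per treatment. Compare phloem ingestion with mocks overall and in each half, since differences can appear late.

Base your claim on the deletion virus in dcl2/4 matching intact virus in Col-0 for feeding and recovery. That match lets you write that 2b is unnecessary for triggering deterrence in dcl2/4.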